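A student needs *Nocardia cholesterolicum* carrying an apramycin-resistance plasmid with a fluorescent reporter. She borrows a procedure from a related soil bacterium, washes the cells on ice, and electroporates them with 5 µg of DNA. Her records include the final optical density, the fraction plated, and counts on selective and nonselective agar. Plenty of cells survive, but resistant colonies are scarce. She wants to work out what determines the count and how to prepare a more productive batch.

Begin with what a colony requires. A cell must meet DNA, be permeabilized, survive, establish the plasmid and reach the plate.

1. Let N be the number of cells pulsed, p the chance that one becomes a viable transformant, and f the fraction plated. Ignoring growth during recovery, the count is C ≈ N × p × f.
2. Suppose a fraction a of the cells lies in clumps. If free cells succeed with probability p₁ and clumped cells with probability p₂, then C ≈ N × f × [(1 − a)p₁ + ap₂].
3. Buried cells are probably screened from DNA and pulsed unevenly. If they contribute little, C ≈ N × f × (1 − a)p₁.
4. Adjusting the pulse mainly changes p₁, which achieves little when nearly all cells are clumped. Good survival offers no reassurance, because an untransformed clump still grows on nonselective agar, where it counts as just one colony.
5. The first quantity to reduce is therefore a. In this species, ice-cold washing can raise it, regardless of how a relative behaves. This makes room-temperature washing the sensible starting point.

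She should harvest without icing, then wash three times in room-temperature deionized water and once in room-temperature 10% glycerol, spinning at 2,400 × g for 10 minutes and inspecting each resuspension. Cells from 100 mL go into 0.75 mL of 10% glycerol, and only then onto ice. She should immediately pulse 40 µL with her DNA in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω. Recovery takes two hours at 30 °C in 400 µL of brain heart infusion, followed by three to five days on 50 µg/mL apramycin.

The mechanism is unproven, and support comes from a single strain. To check it, she can split independent cultures between the two wash temperatures, equalize density and final chilling, and compare both microscopic clumping and C / (µg DNA × f).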